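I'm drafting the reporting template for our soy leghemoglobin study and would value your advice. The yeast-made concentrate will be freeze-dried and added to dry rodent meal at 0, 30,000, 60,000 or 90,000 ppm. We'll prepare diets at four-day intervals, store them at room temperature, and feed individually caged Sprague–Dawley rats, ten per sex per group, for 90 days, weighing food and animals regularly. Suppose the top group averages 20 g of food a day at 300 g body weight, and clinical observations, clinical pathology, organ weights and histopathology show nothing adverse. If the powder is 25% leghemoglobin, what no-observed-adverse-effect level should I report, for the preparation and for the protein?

If this study gave false reassurance despite normal-looking controls, the likeliest explanation would be that the rats received less than you calculated. Food weights and clean histopathology couldn't tell you that the protein had degraded in the meal. For that to matter, though, a substantial fraction would have to disappear within four days. A freeze-dried protein in dry feed has little water available for proteolysis or microbial growth, so this is unlikely. Some heme oxidation or unfolding may occur, but that would not remove the protein or its heme from the diet. The routine diet analyses for concentration, homogeneity and four-day stability are enough to document this.

The other route is spilled meal being counted as eaten. However, 20 g a day is an ordinary intake for a 300 g rat, and individual caging makes heavy spillers easy to spot, so I wouldn't expect a material overestimate.

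The arithmetic can therefore be taken at face value. A level of 90,000 ppm is 9% of the diet, so 20 g of food supplies 1.8 g of powder. Dividing by 0.300 kg gives 6,000 mg/kg a day, of which a quarter is leghemoglobin.

I would report a no-observed-adverse-effect level of 90,000 ppm in the diet, the highest level tested, equivalent to 6,000 mg/kg body weight per day of the freeze-dried preparation and 1,500 mg/kg body weight per day of soy leghemoglobin. Give the template separate entries for males and females, each calculated from measured intake and body weight across the 90 days, since females usually eat more per kilogram. State also that no adverse-effect level was reached, so the threshold for harm may lie higher.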